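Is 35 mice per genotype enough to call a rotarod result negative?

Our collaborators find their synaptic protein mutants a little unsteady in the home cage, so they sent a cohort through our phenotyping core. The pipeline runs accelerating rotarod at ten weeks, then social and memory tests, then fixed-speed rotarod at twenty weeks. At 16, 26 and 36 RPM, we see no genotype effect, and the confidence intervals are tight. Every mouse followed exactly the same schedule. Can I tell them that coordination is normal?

Not yet. You have a precise estimate of how these mice perform after practice. The week-ten sessions taught them to stay on a rod, and mutants with poor coordination but intact learning can sometimes close the whole gap within a few sessions. That can hold across all your speeds, with no ceiling in sight. A shared schedule equalises exposure, but one genotype may profit more, and sample size cannot correct that.

Here is what I would do.

1. Pull the motor testing history of each mouse, including ages and numbers of trials. Treat accelerating runs as practice for fixed speeds, even ten weeks later.
2. Request rod-naive littermates and run fixed speeds as their first motor test at twenty weeks. This is the most valuable addition. In future pipelines, put the decisive motor assay first.
3. If you cannot get any, challenge the present mice with something difficult and new, such as a rod that rapidly switches direction. Two trials are a reasonable start. Redo the fixed speeds within days, so you can tell whether the mutants have simply worsened with age.
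4. Break down all results, including week ten, by trial and sex. A difference may appear briefly in one subgroup and vanish in the mean.
5. Read the tests together. A gap seen only in naive mice or on the new task points towards learned compensation, whereas no gap anywhere supports normal coordination. For a direct answer, randomly assign littermates to pretraining or none, test at the same age and estimate the genotype by pretraining interaction.

Until then, tell your collaborators: "We detected no fixed-speed difference in mice with prior accelerating rotarod experience, and cannot exclude a deficit offset by that training."

None of this proves they are impaired. Support for the effect is narrow, its persistence is uncertain, and a reversing rod might separate groups just by being harder.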